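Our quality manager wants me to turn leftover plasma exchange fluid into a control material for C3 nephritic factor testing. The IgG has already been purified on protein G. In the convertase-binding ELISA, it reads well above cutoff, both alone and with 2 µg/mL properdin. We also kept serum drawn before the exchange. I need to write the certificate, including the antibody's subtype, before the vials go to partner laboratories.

Certify the subtype from stabilization with and without properdin. That has to be my rule, because inhibited antibodies often stay ELISA-positive at 2 µg/mL, which is less properdin than blood contains. Printing "independent" now could spread an error to every partner.

I will start with the retained serum, mixed 1:1 with normal serum, and follow convertase decay on rabbit erythrocytes, assembling under C5 blockade and developing lysis afterward. Parallel tubes will have properdin blocked. When control lysis is back at baseline, the ratio to matched pooled serum must exceed that condition's healthy mean plus three standard deviations. Positivity in both conditions earns "independent." Positivity confined to active properdin earns "dependent," and the reverse earns "inhibited."

Next I will add the actual IgG lot to normal and properdin-depleted serum. Magnitude matters here, since purified inhibited antibodies can stabilize weakly in normal serum.

The certificate will also show an ELISA curve covering zero, 0.5–4 µg/mL and higher properdin. Tentative half-inhibition values from serum may not transfer, so I will calibrate against purified IgG of known functional type.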